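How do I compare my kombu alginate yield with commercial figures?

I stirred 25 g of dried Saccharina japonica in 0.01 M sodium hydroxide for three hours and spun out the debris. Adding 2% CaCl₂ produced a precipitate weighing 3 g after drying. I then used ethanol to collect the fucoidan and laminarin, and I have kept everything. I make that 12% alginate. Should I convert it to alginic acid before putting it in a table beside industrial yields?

Neither the conversion nor the comparison is justified yet. At present you have 12% "CaCl₂-precipitated solids, alginate content undetermined".

Hydroxide at that concentration extracts fucoidan but little alginate, and calcium produces a pellet anyway. Most of it may be something other than alginate, and it can contain more fucose than mannuronic acid. The real yield could be several times lower, perhaps a tenth of your figure or less. Your other label is also an assumption, because alginate can remain in solution until the ethanol goes in.

Here is how to get a defensible number.

1. Wash both precipitates, then dry and weigh them and the debris. Note whether your 25 g was raw or pretreated seaweed.
2. Take a little of each, plus some original kombu. Give each sample one hour in 72% sulfuric acid at 30 °C, followed by one hour in 4% acid at 121 °C. Put a known alginate through the same procedure to see how much uronic acid survives.
3. Run anion-exchange chromatography. Mannuronic and guluronic acids indicate alginate, fucose indicates fucoidan, and glucose indicates laminarin, although cellulose also supplies glucose in the kombu and debris. Ash separate portions.
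4. Correct the two uronic acid mass fractions for recovery and add them. Multiply by 0.907, which removes the water gained in hydrolysis, to obtain the alginate fraction.
5. Calculate yield (%) as 100 × washed pellet mass in grams × alginate fraction ÷ 25. Do this separately for the ethanol precipitate, and name both solids for what they contain.
6. Balance each sugar in grams. The amount released is kombu mass × its sugar fraction, minus debris mass × its sugar fraction, and your precipitates together should not exceed it. Percentages alone would ignore the mass lost during extraction.

Please don't simply divide by ten. Few measurements lie behind that rough size, and leftover salt, unmeasured guluronate and hydrolysis losses could all have exaggerated it. Only analysis of your own solids will show what belongs in the table.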